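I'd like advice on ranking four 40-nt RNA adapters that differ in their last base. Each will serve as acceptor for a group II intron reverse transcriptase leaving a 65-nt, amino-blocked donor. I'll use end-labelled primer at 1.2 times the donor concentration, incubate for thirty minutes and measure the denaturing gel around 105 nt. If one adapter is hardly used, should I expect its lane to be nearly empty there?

Not necessarily, because your ranking rests on a size window in a mixture of related molecules. Anything else that falls in such a window gets added to the species you expected. In capillary electrophoresis, for instance, lipid particles can travel with free plasmid, so integrating their shared peak exaggerates the free DNA.

Your window can collect cDNAs with no adapter in them. This enzyme can jump to the end or interior of another donor despite the amino block, and internal entry can add about 40 nt. Spare primer can also start directly at template ends. A poor adapter could therefore look respectable. Nor can you assume equal background across lanes, since adapter and donor compete for enzyme.

Run no-acceptor and primer-plus-acceptor controls, but treat any subtraction as approximate. For each adapter, divide the longer products into size regions and sequence them, using amplification that doesn't require adapter sequence. About 100 independent reads per region give fractions within roughly ten percentage points. Rank the adapters by crediting only the share of each region's intensity in which a properly primed, complete donor copy continues into adapter.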